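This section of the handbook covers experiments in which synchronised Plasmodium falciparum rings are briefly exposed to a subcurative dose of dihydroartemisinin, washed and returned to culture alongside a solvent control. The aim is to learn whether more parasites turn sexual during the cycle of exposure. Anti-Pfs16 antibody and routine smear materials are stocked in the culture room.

1. Maintain N-acetylglucosamine from washout on day 0, so later generations cannot contribute.
2. Measure parasitaemia per arm on day 1, because treatment may lower it.
3. On day 4, count clearly D-shaped or elongated gametocytes per red cell. This is the decisive step, since Pfs16 positivity can climb after ring exposure without more gametocytes developing.
4. For comparable percentages, divide gametocytaemia by day-1 parasitaemia and multiply by 100.
5. Label any Pfs16 increase unconfirmed unless morphology or an independent reporter agrees. The discrepancy rests on little evidence, so compare readouts in the same cultures.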